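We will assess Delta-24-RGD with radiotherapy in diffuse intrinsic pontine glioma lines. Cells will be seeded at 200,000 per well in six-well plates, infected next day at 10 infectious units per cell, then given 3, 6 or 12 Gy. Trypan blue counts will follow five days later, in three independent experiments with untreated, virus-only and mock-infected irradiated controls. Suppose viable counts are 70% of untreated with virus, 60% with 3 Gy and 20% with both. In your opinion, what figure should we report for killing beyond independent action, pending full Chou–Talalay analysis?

If the two treatments act independently, their surviving fractions multiply. Virus leaves 0.70 and 3 Gy leaves 0.60, so you would expect 0.42 of the untreated count with both, against your observed 0.20.

One concern is that irradiating infected cells could damage the virus or the machinery it needs. The adenoviral genome is only about 36 kb, however. At roughly 40 double-strand breaks per gray in a diploid human genome, 3 Gy would break fewer than one viral genome in a thousand. Host transcription and translation also continue at these doses, even in cells that can no longer divide. Any suppression would reduce the combination's effect, so it could not readily explain the excess you see.

The other concern is crowding. If untreated wells plateau well before counting, both single treatments will look weaker than they are, which can inflate the apparent interaction. To erase this result, though, crowding would have to hold the untreated count to about half its unrestricted value while sparing the treated wells. Starting at 200,000 cells leaves room for roughly three doublings, and these lines often grow slowly, so a distortion that large seems unlikely. A look at the controls on harvest day will tell you.

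I would report 22 percentage points beyond Bliss independence at 10 infectious units per cell and 3 Gy: an 80% reduction observed against 58% expected. Equivalently, the combination leaves about 48% as many viable cells as independence predicts. Calculate this within each experiment and give the mean with its interval. Describe it as an additional reduction in viable cell number at five days, since trypan blue counts reflect growth arrest as well as death. It is preliminary evidence of synergy, and the Chou–Talalay analysis will also need a virus-only dose series.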